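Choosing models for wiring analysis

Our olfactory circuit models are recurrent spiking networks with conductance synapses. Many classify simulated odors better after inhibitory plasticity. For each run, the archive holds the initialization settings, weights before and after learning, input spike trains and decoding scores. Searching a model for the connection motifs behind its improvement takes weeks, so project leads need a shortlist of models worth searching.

Most people would first shuffle each model's weights and shortlist those that lose most accuracy. That can select for fragility. Learning fits inhibition to each neuron's drive, and breaking this fit can wreck activity even where random wiring with stronger inhibition would recover almost the entire gain. Rank models against that random alternative.

1. Calculate initial and final balance as g = (G_I × τ_I × |V_rest − V_I|)/(G_E × τ_E × |V_rest − V_E|). G is mean peak conductance including weights, τ is decay time, and V_I and V_E are reversal potentials. Weights alone omit duration and driving force.

2. Generate a control from the initialization settings and multiply its inhibitory weights by g_final/g_initial. This step matters most, because it supplies the balance without any learning. Never sample the learned weights, which would recreate the shuffle. If excitation moved substantially, consider matching each connection type's mean.

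3. Replay the same odors with plasticity disabled, so that the control cannot acquire structure.

4. Compare rates, interval variability, pairwise correlations and leading principal component variance with the trained model's, since equal g does not guarantee equal dynamics. Asynchronous irregular firing roughly means rates under 20 Hz, coefficients of variation of 0.8–1.5 and correlations under 0.05. If regimes differ, sweep g and select on these statistics.

5. Shuffle trained weights within connection types and take the same measurements, to reveal any damage.

6. Refit readouts for the frozen initial, trained, control and shuffled networks, because each represents odors differently. Calculate F = (trained − control)/(trained − initial) from held-out accuracy, with intervals across seeds.

7. Repeat with more similar odors, since near-perfect scores can conceal a structural benefit and this approach has had little testing on hard tasks.

Shortlist models whose F stays clearly above zero with comparable dynamics.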